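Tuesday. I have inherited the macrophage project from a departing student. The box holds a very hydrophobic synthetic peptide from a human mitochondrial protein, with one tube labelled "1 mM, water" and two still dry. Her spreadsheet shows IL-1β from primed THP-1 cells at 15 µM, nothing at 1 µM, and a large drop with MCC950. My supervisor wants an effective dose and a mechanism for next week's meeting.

Writing "low potency, acts via NLRP3" today could be wrong twice. Her tube may be mostly suspended solid, leaving little free peptide and giving the cells debris that trips NLRP3.

I'll put a dry aliquot into neat DMSO first, then revisit 1 µM and below within a 0.1–10 µM pilot, matching the vehicle. Both sets of dilutions go under the microscope at 200× before I rerun MCC950. If inhibition goes away with the particles, I'll suspect an artefact. Other groups get differing results, so I need to see this myself.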